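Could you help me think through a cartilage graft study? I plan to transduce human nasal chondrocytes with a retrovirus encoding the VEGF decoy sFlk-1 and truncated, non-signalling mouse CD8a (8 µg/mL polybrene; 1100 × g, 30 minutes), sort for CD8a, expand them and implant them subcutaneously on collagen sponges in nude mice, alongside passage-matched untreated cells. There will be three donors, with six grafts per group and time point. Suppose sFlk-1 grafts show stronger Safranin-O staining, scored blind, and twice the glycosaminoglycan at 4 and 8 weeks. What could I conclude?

I first ask whether these cells suit the method. Retroviral spin transduction and sorting grew up around blood cells and cell lines, and rely on cells dividing and tolerating handling in suspension. Cultured nasal chondrocytes do both. They lose cartilage-forming capacity with expansion, but passage matching largely covers that.

Could transduction and sorting themselves explain the gain? They would have to double matrix accumulation across three donors. Polybrene, sorting stress and extra doublings should be neutral or harmful, and tailless CD8a has no evident way to promote chondrogenesis. Selecting dividing cells could enrich better progenitors, but expansion favours those in both groups, so a twofold advantage seems unlikely unless only a small, unusual fraction is transduced. A CD8a-only vector would formally settle that. Meanwhile, the decoy has a direct route to the result, since it binds human and mouse VEGF, and vessel ingrowth works against cartilage maintenance under the skin.

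I would conclude that sFlk-1-expressing chondrocytes form more glycosaminoglycan-rich cartilage through eight weeks in this model, most likely because of VEGF blockade. CD31 staining would show whether reduced vessel ingrowth accompanies the benefit. Performance in a loaded joint or an immunocompetent host remains a separate question.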